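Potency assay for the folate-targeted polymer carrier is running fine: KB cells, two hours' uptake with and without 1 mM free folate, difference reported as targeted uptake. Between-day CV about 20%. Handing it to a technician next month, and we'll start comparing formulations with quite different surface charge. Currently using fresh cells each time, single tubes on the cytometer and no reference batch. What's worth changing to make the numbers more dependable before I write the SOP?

Add a reference batch first. Store single-use aliquots under conditions you know are stable, run it every time and report potency relative to it, which should cancel much of the daily variation.

- Bank the cells and fix the passage window, seeding density and time in folate-free RPMI, since all affect receptor expression. Track that with a folate receptor antibody.
- Give each formulation a charge-matched untargeted control. Report total and blocked uptake alongside the difference, because cationic carriers can leave you subtracting two large numbers.
- Correct for each formulation's fluorescence per mass, and check size in assay medium with serum held constant.
- Run triplicate wells at several concentrations, as a single saturating dose hides potency differences.
- Collect about 10,000 live singlets, use median fluorescence and check settings with beads. Include a viability dye, since cationic polymers can damage cells.
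- Add a 4°C control to estimate surface binding, which will change with charge.

Have the technician do three runs alongside you, including your most positive and most negative formulations. Set acceptance limits for reference signal, folate inhibition and replicate CV from the first six to ten runs.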